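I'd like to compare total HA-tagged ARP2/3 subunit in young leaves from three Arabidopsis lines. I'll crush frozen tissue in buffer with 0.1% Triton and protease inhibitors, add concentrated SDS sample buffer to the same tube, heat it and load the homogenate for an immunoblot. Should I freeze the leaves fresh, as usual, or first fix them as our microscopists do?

Detergent ahead of a measurement is worth thinking about, because it can dislodge a protein and make it seem rare. Something comparable happens in gel filtration, where salt and dilution part oppositely charged proteins and the column carries them away from each other. Your microscopists have reason for care, too. ARP2/3 survives 1% Triton in microsomes yet can be rinsed out of aldehyde-fixed cells, so staining calls for MBS crosslinking both before and with the aldehydes.

But dislodged protein is lost only if it is separated from what you measure. You have no wash and discard no fraction, so whatever Triton releases still reaches the gel.

Freeze the leaves fresh. Fixing would only hinder solubilization and smear the bands. Homogenize as planned, heat promptly in SDS, load equal amounts, and normalize the HA band to total protein.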